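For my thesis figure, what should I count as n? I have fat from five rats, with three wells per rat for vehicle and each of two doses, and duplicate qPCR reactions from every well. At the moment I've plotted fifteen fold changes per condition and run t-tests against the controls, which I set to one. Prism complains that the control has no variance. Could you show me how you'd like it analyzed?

Your n is five rats, since wells and qPCR duplicates are technical replicates. Setting every control to one removed its variance, so analyze ΔCt instead.

1. Average the duplicate Cts, then subtract reference from target to get each well's ΔCt.
2. Average the three wells, giving one value per rat per condition.
3. In a Prism Column table, enter five rows (rats) and three columns (conditions).
4. Run repeated-measures one-way ANOVA with the Geisser-Greenhouse correction, then Dunnett's test against vehicle.
5. Convert each mean difference (dose minus vehicle, ΔΔCt) and its 95% confidence limits to fold change using 2^(−ΔΔCt).

Plot each rat's fold changes on a log2 axis, with geometric means, confidence intervals and a line at one. The legend should say "n = 5 rats, three wells averaged per condition; statistics performed on ΔCt."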